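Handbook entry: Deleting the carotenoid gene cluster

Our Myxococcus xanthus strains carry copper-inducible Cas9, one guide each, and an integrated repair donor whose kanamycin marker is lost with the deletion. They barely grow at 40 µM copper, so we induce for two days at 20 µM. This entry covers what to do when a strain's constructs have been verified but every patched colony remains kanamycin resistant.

Empty screens can arise because induction mild enough to permit growth probably supplies too little Cas9 for weaker guides. Cells can briefly survive much stronger induction, so try a pulse before replacing the guide.

1. Grow with selection and without copper for about 48 hours at 30 °C, so that cells start healthy.
2. Wash into fresh medium without kanamycin, because successful repair removes resistance.
3. Add 200 µM copper for four hours. This is the decisive step. The dose is five times the growth-arresting level, but it lasts only one generation and stays below the roughly 500 µM that wild-type cells tolerate.
4. Plate in copper-free soft agar for five to seven days, so that survivors recover.
5. Patch with and without kanamycin. Screening 300 colonies gives a 95% chance of catching a deletion present at 1%.
6. Confirm sensitive colonies by PCR from outside the homology arms and by sequencing, because marker loss alone does not prove deletion.

These settings rest on limited evidence, so run uninduced and mildly induced controls, recording survival and deletion frequency.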